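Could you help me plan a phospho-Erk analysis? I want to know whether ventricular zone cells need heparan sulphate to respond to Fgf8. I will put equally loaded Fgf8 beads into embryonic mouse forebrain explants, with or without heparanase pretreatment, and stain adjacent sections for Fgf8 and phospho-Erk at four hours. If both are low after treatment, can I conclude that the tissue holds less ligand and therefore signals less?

That would overlook the supply. By four hours, beads in heparanase-treated forebrain lose about half their Fgf8 signal, whereas control beads keep theirs. Fix parallel sets at one, two and four hours, since the treated gradient starts above control before nearly vanishing. Stain together, use one unsaturated exposure, and measure a thin band at each bead's rim, minus background. Wherever the groups differ beyond explant scatter, report depletion and say that source and tissue contributions are inseparable. Build your argument linking tissue, Fgf8 and Erk on the times when the rims match.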